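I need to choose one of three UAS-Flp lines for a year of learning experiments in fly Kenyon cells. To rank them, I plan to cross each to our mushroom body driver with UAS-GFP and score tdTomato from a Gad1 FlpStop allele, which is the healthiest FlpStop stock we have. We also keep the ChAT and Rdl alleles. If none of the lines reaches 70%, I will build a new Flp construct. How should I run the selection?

Rank the lines with the ChAT allele. Kenyon cells are cholinergic, and the Gad1 insertion could leave them dark with all three Flp lines, sending you off to build a construct you do not need. A UAS reporter inside a gene can fail despite GAL4 and Flp, apparently where that gene is silent. The evidence comes from another cholinergic cell type, so check the prediction in yours.

For each Flp line, divide double-positive cells by GFP-positive cells in each brain. Apply your 70% threshold to these ChAT values, remembering that they are lower bounds on inversion. Rdl offers a second readout, because Kenyon cells express this GABA receptor.

If you also run Gad1, cross it in parallel to nSyb-GAL4 with UAS-Flp. Patterned labelling there, together with ChAT labelling in Kenyon cells, shows that a Gad1 zero is specific to that pairing. Leave it out of the ranking. Only orientation-specific PCR on sorted cells would show whether those dark cassettes inverted.

Then confirm your chosen Flp with the allele you will use for behaviour.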